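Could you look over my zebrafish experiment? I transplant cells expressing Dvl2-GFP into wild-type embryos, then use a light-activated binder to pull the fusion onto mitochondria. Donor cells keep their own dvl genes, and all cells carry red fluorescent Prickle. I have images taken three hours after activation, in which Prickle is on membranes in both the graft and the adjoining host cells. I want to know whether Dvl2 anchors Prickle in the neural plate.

Those images cannot settle it, because Prickle could have left and returned within the first hour. Film from before activation through the clearing of junctional GFP, then sample hourly. Score membrane binding and polarity separately, as returning Prickle may be patchy and unpolarized.

Next, reconsider what counts as unperturbed. Pulling away tagged Dishevelled can disrupt complexes despite the native protein, so stain for where that protein goes, titrate the fusion, and compare donors lacking native Dvl2. A mutant alone could mislead you, possibly because it has had time to adapt.

The disturbance may also pass into host cells. Place an identical circle in each cell's cytoplasm, avoiding membranes, and measure Prickle row by row from the graft. Keep anterior and posterior profiles separate, average within each embryo, and use cells at baseline as your reference.

Run light-only, unilluminated and binder-only controls. Verify any release with a cleavable Dvl2, checking that total Prickle, cadherin and actin hold steady. These precautions come from fly wings, so let your movies establish the timing and reach in fish.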